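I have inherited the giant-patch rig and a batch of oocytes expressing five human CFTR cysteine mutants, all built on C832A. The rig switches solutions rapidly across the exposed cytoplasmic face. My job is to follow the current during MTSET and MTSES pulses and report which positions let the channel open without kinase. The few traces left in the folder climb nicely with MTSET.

The natural first move is to pulse, rinse and count every lasting change as modification of the new cysteine. But C832A still carries native cysteines and responds by itself. I should expect MTSET to double or triple its current, phosphorylated or not, and the pre-kinase gain to outlast rinsing. Faster switching won't fix that, and all five mutants could look positive.

So I need parent oocytes first. Each patch gets at least three minutes in 1 mM ATP, 50 µM MTSET to a plateau, an ATP rinse, then 75 nM PKA. I'll subtract leak and divide the post-MTSET current by both the starting and final currents. The first ratio must significantly beat the parent's, and a convincing site might reach ten- to twentyfold. The second helps when baselines are tiny.

I'm dropping MTSES from the mutant runs, since 50 µM irreversibly suppresses much of the background current. Not every lab sees the same behavior, though, so I'll check both reagents on spare parent patches.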